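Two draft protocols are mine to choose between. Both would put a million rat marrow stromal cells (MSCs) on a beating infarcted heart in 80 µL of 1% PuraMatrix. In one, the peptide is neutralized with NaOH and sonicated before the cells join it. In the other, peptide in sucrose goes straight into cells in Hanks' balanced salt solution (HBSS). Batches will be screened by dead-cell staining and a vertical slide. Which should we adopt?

The drafts differ in whether the gel forms before or after delivery, and neither screen looks at that. A substance that has already set and been shattered can be harmless and tacky while lacking cohesion. To withstand repeated stretching, it probably has to complete its network on the surface itself.

So I could see both drafts pass, and pick the first for its comfortable pH. Yet base clumps this peptide and raises cell death, and sonication repairs only the survival. The milky suspension sticks to glass but has all but vanished from a beating heart an hour later. We would be treating infarcts with very few cells.

The second draft wins, because neutralizing is both harmful and unnecessary. MSCs in the unadjusted mixture, at pH 4–5, survive as well as in saline for an hour, and they stay put. I will specify 32 µL of 2.5% stock plus 8 µL of 50% sucrose, gently combined with cells in 40 µL HBSS once the chest is open. I will also add a final acceptance test of labeled cells on the heart after an hour with the chest closed.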